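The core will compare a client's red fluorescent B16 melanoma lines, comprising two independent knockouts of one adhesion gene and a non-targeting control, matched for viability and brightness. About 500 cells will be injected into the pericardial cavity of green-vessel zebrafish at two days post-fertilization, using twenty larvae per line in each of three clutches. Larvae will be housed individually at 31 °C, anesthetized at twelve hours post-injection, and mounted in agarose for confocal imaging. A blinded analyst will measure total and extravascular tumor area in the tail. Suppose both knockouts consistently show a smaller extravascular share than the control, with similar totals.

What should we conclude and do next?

Agreement between two knockouts across three clutches, scored blind, would persuade me that the gene affects something real. An off-target effect is unlikely to appear twice, and brightness and viability are matched. Twelve hours at 31 °C allows little proliferation, and all lines share the temperature. Pericardial injection can deliver variable numbers into the blood, but similar tail totals argue against a large difference in delivery.

My hesitation is over treating area as a measure of how many cells crossed. A round melanoma cell 15 µm across covers about 180 µm². Flattened to a thickness of 5 µm, the same cell covers about 350 µm². Melanoma cells often spread along the outside of vessels after leaving them, and that spreading is just what an adhesion knockout might impair.

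Suppose fifty cells reach the tail and ten exit in every line. If the control cells double their footprint outside while the knockouts stay round, the extravascular shares would be 33% and 20%, despite identical extravasation. Total area would differ by only about a sixth, which could easily pass as similar given the variation between injections. Both knockouts would show the effect, and blinding would not remove it. I cannot tell whether these cells behave that way, but the possible distortion is as large as a respectable biological result.

For now, I would conclude that losing the gene reduces the extravascular share of tumor area, through less exit, less spreading or both. The next step is for the blinded analyst to return to the existing confocal stacks and count cells inside and outside vessels in three dimensions, using volume where clumps cannot be separated. If the deficit persists per larva across the clutches, it supports a role in early extravasation. If it disappears, altered cell shape is the better reading.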